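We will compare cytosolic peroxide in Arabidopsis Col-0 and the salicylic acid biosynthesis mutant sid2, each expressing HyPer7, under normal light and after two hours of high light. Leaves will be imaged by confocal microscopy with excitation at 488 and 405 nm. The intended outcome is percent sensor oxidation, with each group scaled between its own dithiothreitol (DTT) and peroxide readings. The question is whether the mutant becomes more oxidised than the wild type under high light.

The choice of outcome will depend on a control run before calibration. In salicylic-acid-depleted NahG Nicotiana benthamiana, DTT raises the cytosolic HyPer7 ratio. The resulting minimum is too high, understates oxidation and can create a genotype difference. This reversal is not established in sid2 or light-stressed Arabidopsis, so all four groups will be tested, including any whose resting ratios look normal.

Matched leaves from several plants per group will be infiltrated with water or 10 mM DTT. We will compare raw ratios, R = F488/F405, at three minutes, using identical imaging settings.

If DTT clearly lowers R in every group, it will supply Rmin. Each group's Rmax will come from 10 mM peroxide at three minutes, and we will report 100 × (R − Rmin)/(Rmax − Rmin) as an operational index, since neither endpoint is necessarily complete.

If DTT leaves R unchanged or raises it in even one group, we will drop that scale for the whole comparison and analyse every reading relative to the mean of normal-light, water-infiltrated Col-0.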